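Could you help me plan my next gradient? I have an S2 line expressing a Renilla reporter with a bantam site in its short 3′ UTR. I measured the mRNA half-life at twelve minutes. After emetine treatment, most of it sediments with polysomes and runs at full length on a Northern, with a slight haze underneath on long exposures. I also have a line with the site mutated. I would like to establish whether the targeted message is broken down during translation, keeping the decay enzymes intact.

At steady state, even a very unstable mRNA is mostly full length, because transcription replaces it as fast as it disappears. Your haze may contain intermediates swamped by that supply. The most useful change is to stop transcription for about one half-life before freezing the ribosomes.

1. Add actinomycin D to 5 µg/mL twenty-two minutes before harvest. Existing messages will now enter decay without being replaced.
2. Wait twelve minutes. Full-length RNA falls roughly as 2^(−t/half-life), so this wait costs about half of it. Accept that loss, since fragments become a larger share of what remains. Waiting four half-lives would leave only about 6%.
3. Ten minutes before harvest, add emetine to 100 µg/mL, leaving the actinomycin D in. This arrests elongation irreversibly and prevents runoff. You need no earlier treatment to slow ribosomes.
4. Lyse in hypotonic buffer with 0.2% Triton X-100, clear the extract and fractionate it on a 15–40% sucrose gradient.
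5. Probe the fractions separately for the 5′ and 3′ parts of the Renilla coding region. Decay following ribosomes from the 5′ end gives shorter polysomal species that bind only the 3′ probe.

Support for this schedule is qualitative and comes mainly from one reporter, so run a six-minute interval and emetine alone alongside it. Choose the highest ratio of fragments to intact RNA that still gives a readable blot.

Then do three controls. Confirm that actinomycin D leaves the polysome absorbance trace unchanged. Replace emetine with harringtonine at 2 µg/mL for five minutes, which should move translated mRNA into lighter fractions. Finally, put your mutated-site line through the same schedule, expecting far fewer fragments.

When you write this up, use the fragments as evidence of where and in which direction decay occurs. You have deliberately enriched them, so their intensity cannot supply a decay rate or a steady-state abundance.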